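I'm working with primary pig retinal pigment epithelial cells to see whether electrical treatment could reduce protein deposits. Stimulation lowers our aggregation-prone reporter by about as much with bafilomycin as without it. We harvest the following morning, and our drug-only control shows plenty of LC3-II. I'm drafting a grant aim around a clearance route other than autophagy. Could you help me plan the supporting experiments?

That aim could discard autophagy on the strength of a block that was absent when it mattered. Electrical treatment can strip away most of bafilomycin's LC3-II signal. Your drug-only control never experienced the current, and overnight recovery could hide the effect in cultures that did. The evidence is slim and comes from other cells, so settle it in yours.

First, split reporter-expressing cultures into solvent and bafilomycin groups, and stimulate half of each while the rest get idle electrodes. Maintain the drug to the end, and make lysates as soon as the session finishes.

Second, quantify LC3-II, corrected for loading, across independent preparations. Look for a clear gap between drug and solvent with idle electrodes, and a similar gap with live ones. If you see both and the reporter still declines, your aim has support.

Third, if the gap collapses, leave the route open. Look for cell damage and measure lysosomal acidity. ATG7 depletion is a reasonable alternative, although it too must be shown to work while current flows.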